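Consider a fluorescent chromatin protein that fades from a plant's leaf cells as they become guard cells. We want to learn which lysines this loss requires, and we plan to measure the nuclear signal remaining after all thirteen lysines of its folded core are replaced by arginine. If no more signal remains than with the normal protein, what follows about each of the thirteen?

The remaining signal reflects production and removal of the whole mutant protein. Excluding one lysine therefore assumes that the other twelve changes cannot hide its effect. That assumption fails for histone H1.1 in Arabidopsis spore mother cells, where a large folded-domain block is depleted normally but one of its substitutions alone causes persistence. Assume it could fail here too. It follows that all thirteen remain candidates, and that the informative mutants have fewer changes. Rank the sites by ubiquitination evidence, mutate the best singly or about six together, and score several lines blind against wild type.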